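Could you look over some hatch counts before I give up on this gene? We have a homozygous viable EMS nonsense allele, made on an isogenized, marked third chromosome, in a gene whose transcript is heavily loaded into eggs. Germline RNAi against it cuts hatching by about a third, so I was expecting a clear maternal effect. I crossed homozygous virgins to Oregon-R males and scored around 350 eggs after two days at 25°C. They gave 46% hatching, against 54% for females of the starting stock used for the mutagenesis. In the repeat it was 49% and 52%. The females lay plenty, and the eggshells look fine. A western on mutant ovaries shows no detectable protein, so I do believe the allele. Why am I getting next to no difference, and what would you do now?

Your starting stock is the likeliest problem, because 52 to 54% is far below the roughly 90% that healthy flies give. Isogenized stocks can be subfertile themselves, and similar hatch rates can hide different failures. Don't drop the gene yet.

- Run mutant/balancer sisters alongside both genotypes. They give a healthy baseline, but mask recessive background defects, so alone they can exaggerate your effect.
- Fix short collections about 50 and 90 minutes after laying, DAPI stain at least 150 eggs per cross and assign mitotic cycles. Find where the starting stock stalls, possibly in cycle 1, then compare genotypes with and without that class, reporting both. If the controls now agree and the mutant lags both, that supports a maternal effect. Defects at the same stage need outcrossing or rescue.
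- Make mutant/deficiency mothers, with starting chromosome/deficiency as the control. This complements recessive problems elsewhere on the chromosome.
- Run Oregon-R females too. If they also hatch poorly, use fresh males in excess, allow two or three days of mating, discard the first collection and keep plates humid.

Use well-yeasted females aged 3 to 7 days, with three cages per genotype and about 200 eggs each. Without a deficiency, backcross for five or six generations, following the mutation by PCR.

If controls recover and the mutant still matches them, try heterozygous mutant fathers, since Oregon-R supplies a zygotic copy that might rescue. Also drive the hairpin in homozygous mutant mothers. An extra drop in hatching without the protein present points to an off-target effect, and the gene may simply be dispensable for hatching.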